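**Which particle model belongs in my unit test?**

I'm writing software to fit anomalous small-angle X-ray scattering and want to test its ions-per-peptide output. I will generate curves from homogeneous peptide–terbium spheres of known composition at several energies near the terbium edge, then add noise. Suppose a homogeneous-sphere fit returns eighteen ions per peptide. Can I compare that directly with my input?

Yes. Homogeneous fits overcount about tenfold on real aggregates of a short lanthanide-binding peptide in excess terbium chloride, likely because unbound salt collects inside them. Those samples call for a separate salt phase in the model.

Your curves come from homogeneous spheres, so that model is correct by construction, and every ion belongs to the composition you specified. An extra phase would only add needless parameters. If you entered eighteen, recovering eighteen is a success. Keep the homogeneous fit and test its output against your input, allowing for the added noise.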